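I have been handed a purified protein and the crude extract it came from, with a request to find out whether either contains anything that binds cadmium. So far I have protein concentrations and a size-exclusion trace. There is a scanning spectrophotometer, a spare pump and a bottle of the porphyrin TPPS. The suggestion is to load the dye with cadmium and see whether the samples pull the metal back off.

What would I actually see? Losing cadmium should move the dye from 432 to 414 nm, but only if it then stays free. Proteins can bind TPPS and push its band to longer wavelengths. With just 18 nm between the bands, I could strip off the metal and see almost no change. Adding more sample would probably make that worse. I therefore need SDS to keep dye off the protein, and I will call any detergent-free negative inconclusive.

First I will put 2 µM TPPS and 6 µM cadmium sulfate into 50 mM HEPES–NaOH at pH 8.0, let the 432 nm band develop, and add SDS to 0.1%.

The recipe rests on very few samples, so I should measure the interference in mine. That takes four cadmium-free scans: dye alone, dye with protein, and both again with SDS. Starting from 0.1%, I will choose the least detergent that keeps the peak at 414 nm at my heaviest protein load.

Next I will scan the purified protein, at about 0.05 mg/mL in the reagent, from 400 to 450 nm. I want both a gain at 414 and a loss at 432 against reagent alone. Lysozyme at 0.1 mg/mL will be my negative control. I also need EDTA together with my protein, since a 414 nm peak there shows that release can be seen in that sample.

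I will separate the extract without detergent and pump the reagent in after the column, following 225 nm for protein and 414 nm for dye. Mixing dilutes the SDS and may alter the pH, so I must check dye recovery and complex stability at my flow ratio. Fractions will come from another run without reagent.

My answer will be qualitative. SDS might unfold a binder, weak or slow ones might not register, and spare cadmium could fill scarce sites silently. I will check hits and important negatives by calorimetry without dye or detergent.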